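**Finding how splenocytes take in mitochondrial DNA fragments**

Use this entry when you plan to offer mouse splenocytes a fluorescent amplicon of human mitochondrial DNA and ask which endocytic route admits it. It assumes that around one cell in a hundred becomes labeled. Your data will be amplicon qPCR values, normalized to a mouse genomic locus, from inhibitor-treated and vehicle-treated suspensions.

1. Titrate several inhibitors per route against vehicle in the splenocytes themselves. In tumor populations with similarly scarce uptake, some drugs multiply the signal about 5- to 30-fold despite surface digestion, and which ones do so depends on the cells. That is reason for care here.
2. Include an impermeant dye with the amplicon and run flow cytometry on both groups. qPCR alone cannot reveal whether entry into a few percent of normally unlabeled cells is hiding full inhibition.
3. Weigh the amplicon in dye-positive cells against normal uptake. If it is considerable, try lower concentrations, other inhibitors or sorting intact cells first. If it is minor, continue.
4. Strip with DNase and then proteinase K, run qPCR, and compare with parallel counts of labeled cells, because the two can move in opposite directions.
5. If either measure increases while dye-positive cells hold little amplicon, strip and image dye-negative cells to separate attachment from internalization.
6. Log any big unexplained increase as an untested route, since it could conceal a block. Assign routes from consistent decreases with independent inhibitors.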